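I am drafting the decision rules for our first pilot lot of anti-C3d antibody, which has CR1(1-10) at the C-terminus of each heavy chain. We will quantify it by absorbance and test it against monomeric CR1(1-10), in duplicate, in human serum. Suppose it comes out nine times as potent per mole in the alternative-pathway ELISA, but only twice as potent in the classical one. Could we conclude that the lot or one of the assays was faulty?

Calling that a discrepancy presumes that joining two binders brings the same reward in every test. It need not. Where their targets stand side by side, capture of one makes capture of the next much easier. Where the arrangement is less favourable, the two may just add up.

In your assays, alternative-pathway convertases form on clustered C3b, while classical ones form on C4b and appear to profit less. If you demanded agreement, you would either put the nine down to aggregation or take the two for damage, and could discard a good lot.

Your supposed result is the normal pattern for this format. It runs at about 6 to 12 times the monomer's potency in the alternative pathway and near twice in the classical. Bivalent C3b binding is the probable explanation, though that is inferred. Write two rules for monomer IC50 divided by fusion IC50, provisionally accepting 4-15 for the alternative pathway and 1-3 for the classical, and refine them as verified lots accumulate. Above either range, check the reference, the concentration and aggregation. If both ratios come out near two, check the lot for clipping.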